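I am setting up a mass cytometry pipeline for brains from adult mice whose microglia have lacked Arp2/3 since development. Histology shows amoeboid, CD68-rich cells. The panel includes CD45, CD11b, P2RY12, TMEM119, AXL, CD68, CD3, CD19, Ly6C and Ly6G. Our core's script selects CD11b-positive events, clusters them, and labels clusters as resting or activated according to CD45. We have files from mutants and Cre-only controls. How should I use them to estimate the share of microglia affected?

Change both the entry gate and the labels before running the script. These mutants can have reactive microglia that remain CD45-low, with one subset retaining CD11b and another losing much of it. Metal tags report the same surface proteins as fluorophores, so the script could discard the most affected subset and call the remainder resting.

1. Feed the clustering all viable CD45-positive singlets that are negative for CD3, CD19, Ly6C and Ly6G. Set no requirement for CD11b, P2RY12 or TMEM119, since all three can drop.
2. Plot CD11b across the CD45-low band. Judge background from a metal-minus-one sample, acquiring one if necessary.
3. If the band divides, calculate low/(low + high) for every animal and give CD11b and CD45 intensities for both subsets.
4. Assess reactivity separately with AXL and CD68, because cells that keep CD11b may also be altered.

Support for this pattern is limited to one mouse model. Check yours in tissue by scoring CD11b among parenchymal cells with PU.1-positive nuclei.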